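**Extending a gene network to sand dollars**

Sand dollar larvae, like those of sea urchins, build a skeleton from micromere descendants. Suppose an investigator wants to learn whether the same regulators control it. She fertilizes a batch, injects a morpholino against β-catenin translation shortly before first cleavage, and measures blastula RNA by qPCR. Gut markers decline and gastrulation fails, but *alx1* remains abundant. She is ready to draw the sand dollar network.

Deliver the morpholino before fertilization, and compare those embryos with later-injected siblings before omitting any link. A morpholino prevents new synthesis while leaving earlier protein free to act. In the urchin *Paracentrotus lividus*, only about 20 minutes of translation after fertilization yields enough β-catenin for roughly normal skeletogenic transcript levels, whereas a block already present in the egg abolishes them. Embryos become animalized either way, so even a severe phenotype cannot establish that the first input was removed.

Divide one female's eggs among early injection, late injection and control morpholino. Confirm silencing with a reporter carrying the target site. At late blastula, measure *alx1* together with *foxA* and *gcm*, taking a decline beyond twofold in the latter pair as evidence of an active reagent. If *alx1* is lost solely in the early group, draw the link from β-catenin. Add in situ hybridization, since normal totals can conceal misplaced cells.

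The 20-minute value has modest support from a single species. Establish the sand dollar's own window by starting the block at successively later times.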